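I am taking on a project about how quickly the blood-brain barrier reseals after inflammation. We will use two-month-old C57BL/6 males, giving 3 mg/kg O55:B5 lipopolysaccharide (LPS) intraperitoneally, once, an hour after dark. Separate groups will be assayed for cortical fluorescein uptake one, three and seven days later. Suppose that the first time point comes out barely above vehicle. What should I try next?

The tempting move is a bigger injection, but that would strengthen the systemic illness along with the lesion, and I need these animals alive for a week. Whenever an effect and its cost climb together, a weak result doesn't prove that there is room to push. The ceiling may sit right where the effect begins.

For a single evening dose of LPS, that ceiling can be close: at 5 mg/kg, some leak comes with deaths. If the worst-affected mice died along the way, my later groups would contain only milder cases. Average uptake would fall, and I could mistake attrition for rapid resealing.

My next attempt should use less LPS per injection and add a second evening. After confirming the light cycle, and that our aliquots have been thawed no more than twice, I would give 2 mg/kg an hour after lights-off on consecutive days. The first measurement moves to 24 hours after the second dose, when leak can be consistent and mortality negligible. Why this helps is untested, and other labs have had mixed outcomes. I would try the paired doses in a small cohort first, checking separation from vehicle at that first point and survival through day seven.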